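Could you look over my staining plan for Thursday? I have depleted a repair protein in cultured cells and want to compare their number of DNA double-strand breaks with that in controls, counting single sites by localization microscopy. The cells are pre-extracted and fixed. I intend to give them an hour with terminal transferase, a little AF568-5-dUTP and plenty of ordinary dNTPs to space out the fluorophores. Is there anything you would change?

An end enters your count only if its tail holds at least one dye. Bulky dye-dUTP seems to be incorporated slowly, so your plentiful spacers could fill whole tails and hide those breaks. Reverse the proportions: put 50 µM AF568-5-dUTP and 10 µM total dNTPs in the transferase mix. Then extend your hour to about 12 hours at 37 °C, keeping the coverslips moist and dark. The competition is inferred rather than proven, so try several times and spacer concentrations on matched damaged samples. Settle where background-corrected counts stop climbing and an enzyme-free control remains low.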